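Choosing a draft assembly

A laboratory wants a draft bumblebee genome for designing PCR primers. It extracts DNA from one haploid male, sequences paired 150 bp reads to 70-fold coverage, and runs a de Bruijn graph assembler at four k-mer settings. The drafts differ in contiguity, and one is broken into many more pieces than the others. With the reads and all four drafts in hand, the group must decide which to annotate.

The first thing to establish is how many versions of each chromosome went into the library. In a diploid with roughly 1% heterozygosity or more, a short-read assembler may write out the two alleles as separate contigs. A badly fragmented draft can then be about half again too long while lacking real sequence. For such material, one maps the reads back and looks for excess length accompanied by unexpectedly low depth and heterozygosity.

This library came from one haploid male. Each locus has a single allele, so that source of inflation is absent. Heterozygosity should be close to zero even in an excellent draft, and there is no shortfall to measure. The ordinary selection procedure is appropriate.

1. Estimate genome size from the k-mer spectrum of the reads. Expect one main peak, apart from errors at low counts and repeats at high counts.

2. Screen each draft for foreign sequence, such as gut bacteria, using base composition, coverage, and database matches.

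3. Tabulate total length, contig count, and N50 with the same minimum contig length throughout. To obtain N50, add contig lengths from longest to shortest and record the length of the contig that takes the sum to half the total.

4. Run BUSCO with the same lineage set on every draft to compare the recovery of conserved genes.

5. Confirm that most read pairs align with the expected spacing and orientation, since incorrect joins can raise N50.

6. Select the most contiguous draft that has good gene recovery, consistent read pairs, and a plausible size. A modest shortfall in length is normal because short reads resolve repeats poorly.

The group can set the fragmented draft aside as the product of a less suitable k-mer setting, annotate the selected one, and proceed to primer design.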